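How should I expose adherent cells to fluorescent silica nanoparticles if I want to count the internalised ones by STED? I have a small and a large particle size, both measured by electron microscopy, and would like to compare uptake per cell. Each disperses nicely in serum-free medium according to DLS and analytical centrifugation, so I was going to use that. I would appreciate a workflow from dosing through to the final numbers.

Use complete medium, such as DMEM with 10% fetal bovine serum. This choice can decide whether you get any numbers. Your measurements do not probe the cell surface, where silica without serum can form agglomerates micrometres across. Their brightness saturates avalanche photodiodes, and they lack the internal minima that segmentation needs. Backing off the laser just loses the individual particles. Serum prevents these large deposits, probably because adsorbed protein makes the particles less sticky.

1. Give both sizes the same number concentration, starting around 9 × 10¹⁰ per mL. Convert from mass concentration C with N = C/(ρπd³/6), using your measured diameter d and a density ρ of about 1.8 g/cm³.
2. Mix aqueous stock into complete medium just before use, and swap it for the growth medium at 1 mL per well of a 12-well plate. Leave it for 5 hours in the CO₂ incubator at 37 °C, wash twice, and fix. Expect most particles never to reach the cells.
3. Assess dispersion on a test coverslip of exposed cells. You should see distinct dots, on the order of hundreds per cell. Even serum can fail at high doses, so dilute further if you find patches. DLS cannot replace this check, and serum proteins obscure very small particles in it anyway. Test for membrane damage by lactate dehydrogenase release.
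4. Collect stacks through entire cells at about 30 nm per pixel and 130 nm per slice. Run deconvolution, Otsu thresholding, and watershed, keeping objects completely enclosed by the filled membrane outline.
5. Report object counts, then give particle estimates separately. For cluster width w, compare w/d for a chain, 0.91(w/d)² for a sheet, and 0.74(w/d)³ for a sphere. Quote a range, because blur widens small objects and bleaching hides faint ones.

These conditions have had little testing across cell types and coatings, so repeat step 3 whenever either changes. State that you measured uptake with serum.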